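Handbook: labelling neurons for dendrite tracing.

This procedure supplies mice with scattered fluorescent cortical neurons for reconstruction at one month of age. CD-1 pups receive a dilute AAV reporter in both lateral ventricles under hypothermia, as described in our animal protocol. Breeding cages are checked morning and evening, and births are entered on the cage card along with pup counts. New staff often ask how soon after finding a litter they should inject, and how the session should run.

Inject on the day of birth, once the pups have fed. A delay to 48-72 hours is needed when mouse pups receive medetomidine, midazolam and fentanyl with reversal, because younger animals can wake from that regimen and die 12-24 hours later. This procedure uses hypothermia, with which first-day schedules were developed, so the normal timing stands.

1. Book the session within 24 hours of birth. Earlier delivery generally gives wider spread, and waiting would sacrifice some of it needlessly.
2. Count the pups and look for pink skin and milk spots. Set aside litters that are already losing pups, since they may fail regardless of treatment.
3. Prepare the vector, needle and recovery pad before removing any animals. This keeps cooling and separation from the dam brief.
4. Cool one pup at a time for the approved period, with a barrier between its skin and the ice. Direct contact can injure the skin.
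5. Confirm that a gentle toe pinch produces no response. Stillness alone does not establish adequate anaesthesia.
6. Slowly deliver up to 2 µL into each ventricle, and pause before withdrawing. This limits pressure and leakage along the needle track.
7. Rewarm gently and follow the approved analgesia plan. Return the pup when it is pink, moving and breathing regularly, because the dam may neglect a cold pup.
8. Check feeding and maternal care later that day and then daily, and report concerns to the veterinary staff. Injection injury or rejection can follow any neonatal procedure.
9. Examine sections from the first litter given each vector batch, because good recovery says nothing about labelling. Lower the titre if dendritic trees overlap, or raise it if too few cells are visible.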